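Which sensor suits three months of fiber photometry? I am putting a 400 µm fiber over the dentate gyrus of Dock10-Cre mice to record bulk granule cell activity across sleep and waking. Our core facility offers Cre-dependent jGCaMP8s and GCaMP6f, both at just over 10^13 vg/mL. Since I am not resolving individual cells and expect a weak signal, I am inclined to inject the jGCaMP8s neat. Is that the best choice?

Granule cells loaded with a slow indicator can become hyperexcitable enough to trigger generalized seizures, whatever instrument collects the light. With jGCaMP8s these can be fatal. Choose GCaMP6f, which seldom has this effect, and accept the smaller signal.

Find the lowest workable dose in fiber-implanted pilots followed for the full three months, with a day or two of video, EEG and EMG each week. Trouble usually peaks six to eight weeks after injection, but with fibers it may start at two to four. Evidence remains sparse, so those recordings are your real safety check.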